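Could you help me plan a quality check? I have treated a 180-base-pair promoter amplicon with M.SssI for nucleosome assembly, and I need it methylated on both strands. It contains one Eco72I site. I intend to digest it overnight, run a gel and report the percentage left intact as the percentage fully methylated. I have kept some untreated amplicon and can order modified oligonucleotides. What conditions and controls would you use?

Your most important control is DNA methylated on just one strand. Eco72I cuts it partly, so it contributes to both the intact and product bands, and your proposed percentage could be too high. A half-intact sample might contain no fully methylated molecules at all.

1. Order methylated and unmethylated versions of both strands, covering your site and its actual flanks. Anneal four duplexes, with methylation on neither strand, the top, the bottom or both.

2. Digest each with 1.8 units per pmol for 16 hours at 37 °C. Adjust if necessary until the unmethylated duplex disappears while the fully methylated one stays almost entirely intact.

3. Resolve the controls on 20% polyacrylamide with 8 M urea and measure h, the fraction cut, for each hemimethylated duplex. Expect very roughly half with either strand methylated. Do not assume strong protection because the methyl adjoins the cleaved bond or your calculated enzyme excess looks small. Urea gels score nicked strands as cut, so also run a native gel if that is how you will read the amplicon.

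4. Digest the treated and untreated amplicons under matching conditions, with the same units per site. The untreated DNA should be completely cut. For the treated DNA, the cut fraction is approximately C = N + hH, where N is the unmethylated fraction and H the hemimethylated fraction. Report incomplete methylation as between C and C/h, using the lower h if the orientations differ. For example, 4% cleavage with h of 0.5 would mean 4% to 8%.

5. Digest separate aliquots with MspJI, which should cut the treated amplicon and spare the untreated one. This confirms methylation, although it cannot alone show that both strands carry it.

Rely on your own h, since one half is a rough figure for short duplexes at one dose and time. Recalibrate if you change the conditions, substrate or enzyme, even to one recognizing the same site.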